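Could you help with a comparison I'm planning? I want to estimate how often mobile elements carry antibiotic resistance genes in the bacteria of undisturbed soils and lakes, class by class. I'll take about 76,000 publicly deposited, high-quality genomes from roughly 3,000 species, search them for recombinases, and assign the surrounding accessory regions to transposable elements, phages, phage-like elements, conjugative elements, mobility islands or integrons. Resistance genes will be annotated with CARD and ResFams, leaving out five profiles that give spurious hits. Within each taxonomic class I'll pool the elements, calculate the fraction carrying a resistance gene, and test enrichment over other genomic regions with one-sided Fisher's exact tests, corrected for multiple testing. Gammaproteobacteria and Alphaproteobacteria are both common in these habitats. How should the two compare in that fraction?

Let's follow a resistance gene from a lake bacterium to our final fraction. First its host has to be sequenced well, which usually means being cultured, and most soil and lake lineages drop out here. Metagenome assemblies recover some, but often lose their plasmids and repetitive elements. Then the genome enters a database full of isolates from patients, livestock and food. Nothing in our plan selects by habitat, so all of those come along.

Next we call elements and annotate resistance. Divergent environmental genes can go unrecognised, while familiar clinical ones are readily found. Dropping five profiles reduces false hits, but leaves that imbalance. Finally we pool by class, so a species with thousands of genomes contributes its elements thousands of times.

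Could the mixture still be representative enough? It would need similar carriage in clinical and wild strains, or only a small clinical share, and neither is plausible. Deposited Gammaproteobacteria are dominated by Escherichia, Salmonella, Klebsiella, Acinetobacter baumannii and Pseudomonas aeruginosa, whose plasmids, transposons and integrons have been through decades of antibiotic selection. Alphaproteobacteria include many more plant-associated and aquatic organisms, and even their pathogens, such as Brucella and Rickettsia, carry little acquired resistance. The bias therefore falls unevenly on our two classes, and Fisher's tests cannot detect it.

So we should expect Gammaproteobacteria to show a clearly higher fraction, perhaps severalfold as a rough guess, but that will largely reflect which strains were sequenced. It won't estimate carriage in undisturbed habitats, where both fractions are probably low and the gap could be much smaller or absent. To get that number, we should keep only genomes with documented undisturbed soil or lake origins, dereplicate them, weight by species or habitat abundance, and check against long-read metagenomes from such sites.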